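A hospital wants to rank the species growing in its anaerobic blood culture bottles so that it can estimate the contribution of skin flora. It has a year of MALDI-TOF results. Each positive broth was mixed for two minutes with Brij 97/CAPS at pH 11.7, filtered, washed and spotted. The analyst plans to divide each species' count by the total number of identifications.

A species' expected count equals its true count multiplied by its probability of identification. The proposed shares therefore require equal probabilities. For *Cutibacterium acnes*, that probability can approach zero despite its thick wall, reportedly because this buffer lyses it and filtration removes the remains. *Neisseria meningitidis* often suffers likewise. Rescaling cannot correct a zero, so build the ranking from colonies subcultured from untreated broth, including anaerobic plates.

Laboratories report mixed results, and wall type is an unreliable guide. Estimate each species' probability locally as correct direct identifications divided by blood-containing bottles seeded with it.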